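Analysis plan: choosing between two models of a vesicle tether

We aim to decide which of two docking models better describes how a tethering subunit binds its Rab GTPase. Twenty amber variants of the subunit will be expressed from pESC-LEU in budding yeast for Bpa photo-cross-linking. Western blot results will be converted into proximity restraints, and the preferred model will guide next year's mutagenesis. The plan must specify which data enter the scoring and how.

Before any variant is built, we will delete the HpaI–SfoI segment of pESC-LEU, religate the blunt ends and sequence the junction. This inactivates a leucine tRNA gene beside LEU2 that greatly reduces Bpa incorporation at amber codons in yeast. Our grounds are experimenters' working experience, as opposed to a documented comparison. With the stock vector, real contacts could fall below detection, leaving too few restraints to separate the models or counting falsely against the correct one. No scoring method restores those missing contacts.

For each variant, we will measure full-length protein with and without Bpa, and cross-linked product with and without 365 nm irradiation. A position will count as a contact when it gives a reproducible, light-dependent band containing the Rab. Positions without Bpa-dependent full-length protein will be treated as missing data. Expressed variants that do not cross-link will impose no restraint, since proximity does not guarantee reaction.

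We will rank the models by how many contact positions each places against the Rab, using only data from the deleted backbone, and take the higher-ranked model into mutagenesis.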